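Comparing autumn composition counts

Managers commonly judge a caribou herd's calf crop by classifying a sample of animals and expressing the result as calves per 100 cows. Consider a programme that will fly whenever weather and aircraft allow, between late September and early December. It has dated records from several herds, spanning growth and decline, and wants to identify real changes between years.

Although no calves are born in autumn, a late count cannot be assumed to understate the ratio. In Newfoundland woodland caribou during population growth, recorded ratios average about 10 calves per 100 cows higher for each month of delay. During the subsequent decline, the effect is small or absent. Other populations need not share either pattern, so each requires its own check.

Regress past ratios on day of year, herd and a linear year trend, treating growth and decline separately. Then select a reference day inside the sampled range and calculate:

adjusted ratio = observed ratio − daily slope × (survey day − reference day)

The adjusted value is not necessarily a better estimate. The essential step is to repeat the calculation at both 95% confidence limits of the slope, whether or not it is significant, which shows how much of a difference timing could explain.

This programme should aim for one survey date each year. Where flights miss it, the programme should declare a change only when that change survives both limits and sampling error.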